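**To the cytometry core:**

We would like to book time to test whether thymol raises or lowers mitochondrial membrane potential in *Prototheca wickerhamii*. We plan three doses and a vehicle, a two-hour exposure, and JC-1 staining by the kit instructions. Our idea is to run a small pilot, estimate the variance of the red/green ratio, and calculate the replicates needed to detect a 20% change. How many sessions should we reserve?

**Reply:**

Please reserve just the pilot for now. Your calculation assumes that the signal is tied to the underlying quantity as it is in the cells for which the assay was developed. Replication reduces scatter, but cannot test that assumption. You could pay for a very precise increase in ratio and publish it as hyperpolarization when the potential had fallen, or had not moved.

There is a particular reason for care in *P. wickerhamii*. CCCP, the standard depolarizing control, can push the JC-1 ratio markedly upward. That observation is narrow, and nobody knows its cause, so we can't predict your cells' behaviour or just read the scale backwards.

Put several CCCP concentrations into the pilot, stained alongside vehicle and thymol, and bring treated cells without dye for background. We will divide each corrected ratio by the vehicle's and examine CCCP first.

If its value is clearly below 1, go ahead with your power calculation, keep CCCP in every run, and allow a session for confirmation with a second probe. If it is near or above 1, a thymol-induced rise shows at most a possible mitochondrial perturbation of unknown direction. In that case, spend the remaining sessions on another potential-sensitive probe, starting with its own uncoupler control.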